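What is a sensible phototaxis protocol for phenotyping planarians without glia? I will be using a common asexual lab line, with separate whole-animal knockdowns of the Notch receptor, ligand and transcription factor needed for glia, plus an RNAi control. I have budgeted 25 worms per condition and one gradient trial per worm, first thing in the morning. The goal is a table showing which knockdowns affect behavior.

Budget two trials per worm, separated by 20 minutes of shaking under direct light. On a morning trial alone, these knockdowns get to the dark in two or three minutes, so close to controls that your table would make them look almost healthy. Following stimulation, they are held up or miss the five-minute limit entirely. Controls take the same treatment in stride.

For the first trial, release rested worms halfway along a covered gradient and mark where they are at each minute up to five. Record video if you can.

Next, move all four conditions to an orbital shaker set between 50 and 100 rpm. Aim an LED straight at them from 25 to 30 centimeters and leave both running for the whole 20 minutes, confirming that the lamp is not warming the water. Stagger batches so that each has the same short wait before its second trial. Set aside some animals to take both trials without stimulation, which will reveal any practice or handling effect.

You can test mean positions against the midpoint with one-sample t-tests, excluding the starting time and using Bonferroni correction. For five tests, the threshold is 0.05/5 = 0.01. However, one group passing while another fails does not show that they differ. Compare each knockdown's change between trials directly with the control's change, including every worm that never made it. Speed and heading will help you describe the trouble as movement or orientation.

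There are two competing readings of such a deficit. The stronger is that worms need glia to withstand the stimulation, and the less likely is that silencing these genes in other cells leaves them unable to cope. Stain to verify depletion, and look for support from a Notch-independent approach before treating the first as settled.

Give your table columns for rested performance, challenged performance and the change, and judge each knockdown chiefly on the last.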